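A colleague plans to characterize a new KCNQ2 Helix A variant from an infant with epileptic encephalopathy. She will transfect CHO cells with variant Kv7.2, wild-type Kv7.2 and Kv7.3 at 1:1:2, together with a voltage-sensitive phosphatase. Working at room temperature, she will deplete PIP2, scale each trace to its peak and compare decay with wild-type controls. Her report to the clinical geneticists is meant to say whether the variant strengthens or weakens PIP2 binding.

The plan needs a measurement of how much current the channels carry, which scaling throws away. Two Helix A variants, A337T and A337G, show why. Under these conditions they lose current slowly, as a tighter binder might. Yet they carry only about 40% of normal current despite undiminished surface protein, and increasing PIP2 synthesis closes the gap. Nobody can yet say whether other residues behave that way, so she should test hers.

She should compare unscaled current density at +40 mV in four groups: variant and wild type, each with and without the lipid kinase PIP5K. An increase in wild type confirms that the enzyme is active. Her depletion experiment should stay, using 10 seconds at +100 mV followed by 30 seconds at −20 mV, with decay and recovery reported individually.

Should decay prove slow, normal basal current with little kinase benefit would be compatible with tighter binding. Small, poorly rescued currents would call for trafficking and conduction checks. If small currents catch up with PIP5K-treated wild type, she should tell the geneticists that the variant needs more PIP2 and responds slowly to its removal, and make no affinity claim.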